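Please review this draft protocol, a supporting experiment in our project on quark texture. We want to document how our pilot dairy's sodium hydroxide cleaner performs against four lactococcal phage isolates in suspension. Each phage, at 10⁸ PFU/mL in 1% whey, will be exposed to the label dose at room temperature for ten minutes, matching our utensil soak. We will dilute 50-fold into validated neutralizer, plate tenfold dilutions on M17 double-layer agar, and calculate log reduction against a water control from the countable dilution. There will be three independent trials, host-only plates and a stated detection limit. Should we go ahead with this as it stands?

A fall in plaque count measures the cleaner's effect provided that the phages lose infectivity during the ten-minute exposure and that survivors can still form plaques. The strongest route to a misleading success would be alkali carrying over, continuing to inactivate phage or damaging the host lawn. Here a 50-fold dilution into validated neutralizer stops the exposure, and the tenfold series dilutes any residue further.

Poor plaquing could also imitate inactivation, since many lactococcal phages need added calcium on M17. However, the water control is plated on the same medium, so a failure would be obvious against the known input titer, and a modest loss of plating efficiency would cancel in the ratio. Host-only plates cover lawn quality and stray phage. Clumping with whey protein could make several survivors count as one, but dilute whey proteins and phage particles are both negatively charged in strong alkali, making this an unlikely source of a large apparent reduction.

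The measurable range is adequate. Neutralization brings 10⁸ PFU/mL down to 2 × 10⁶ PFU/mL, so a conventional 0.1 mL plating would contain 2 × 10⁵ PFU without inactivation. A four-log reduction would leave about twenty plaques, and a single plaque corresponds to about 5.3 logs. If none appear, the stated detection limit allows the result to be given as a minimum reduction.

Phage in dried curd might survive better than phage in 1% whey, but the stated aim is performance in suspension, and the dose, time and temperature match the actual soak. Four isolates in three independent trials are proportionate to a supporting experiment with that scope.

There is little risk that this protocol will misrepresent the cleaner's activity under the tested conditions, and it should go ahead as it stands.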